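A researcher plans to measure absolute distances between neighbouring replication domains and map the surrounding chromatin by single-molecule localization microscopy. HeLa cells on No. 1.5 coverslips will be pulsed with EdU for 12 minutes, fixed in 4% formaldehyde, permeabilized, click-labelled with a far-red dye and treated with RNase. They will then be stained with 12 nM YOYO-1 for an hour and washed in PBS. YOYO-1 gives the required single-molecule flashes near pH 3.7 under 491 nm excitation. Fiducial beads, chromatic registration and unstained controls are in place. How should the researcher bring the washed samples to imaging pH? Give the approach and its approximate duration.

The obvious method is to replace the PBS with pH 3.7 buffer and wait a few minutes. Protons cross a permeabilized cell quickly, so this would suffice for blinking. However, routine buffer exchange assumes that fixation has locked the specimen's dimensions, and absolute distances depend on that being true.

Formaldehyde mainly crosslinks proteins, leaving chromatin a charged, deformable gel, here further stripped of RNA. Near pH 3.7, protein carboxyl groups and some DNA bases become protonated, changing charge balance and loosening base pairing. An abrupt change risks uneven contraction that pulls replication domains together. Beads and chromatic registration would not reveal this, because they correct the stage and optics, and the distorted nucleus could still give a sharp image. A slow descent should let the network adjust more evenly, although it cannot guarantee unchanged dimensions.

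Chemical damage argues against going too slowly, but depurination over a few hours at room temperature and this pH should be too sparse to move whole domains. Loss of the replication label is also unlikely, since the click linkage is covalent and stable in mild acid. Weaker YOYO-1 binding is expected and helps produce the flashes.

That leaves how to make a smooth ramp. Glucose oxidase with catalase generates gluconic acid throughout the liquid, avoiding pipetting shocks, and the acid's pKa lies near the target. It needs oxygen and must overcome the phosphate, so a strongly buffered or tightly sealed chamber would stall too early.

The researcher should therefore acidify gradually over roughly two to three hours, starting near neutrality in weakly buffered isotonic saline containing glucose and both enzymes, with air access, then seal and image near pH 3.7. Two precautions are warranted: time the ramp with a pH electrode in a matching chamber, and compare far-red focus spacings in the same nuclei before and afterwards at low illumination. Confidence in preferring the gradual route is reasonably high, while the exact duration is an estimate.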